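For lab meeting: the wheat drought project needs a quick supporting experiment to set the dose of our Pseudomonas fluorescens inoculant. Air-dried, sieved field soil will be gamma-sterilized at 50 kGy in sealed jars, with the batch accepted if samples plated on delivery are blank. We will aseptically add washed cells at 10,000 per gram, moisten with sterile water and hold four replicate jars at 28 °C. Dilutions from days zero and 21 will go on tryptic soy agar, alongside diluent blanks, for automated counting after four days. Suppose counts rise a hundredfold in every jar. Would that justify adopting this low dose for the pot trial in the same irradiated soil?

A hundredfold rise takes the count from about ten thousand to a million colony-forming units per gram. Tryptic soy agar supports many soil bacteria, and an automated counter does not identify them, so the result shows that something culturable multiplied. Attributing it to Pseudomonas fluorescens requires that nothing else in the jars could have done so.

Contaminated diluent is covered by the blanks, and handling accidents are unlikely to produce similar increases in four aseptically prepared jars. Washing the cells removes most carried-over medium. Growth of the inoculant is also entirely plausible, since irradiation releases nutrients from killed biomass and removes competitors.

The remaining assumption is sterility. A dose of 50 kGy is severe and often sufficient, but drying increases radiation tolerance, and soil can contain highly resistant bacteria. Plating on delivery examines a small sample at a time when survivors would be rare, injured or dormant. Those plates could be blank even though a whole jar contains cells able to recover after wetting. Starting from just one survivor per hundred grams, reaching a million per gram takes about 27 doublings, or one every 19 hours over 21 days. That is feasible in moist, nutrient-enriched soil at 28 °C.

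Such survivors would be invisible beneath the inoculum on day zero and absent from the diluent blanks. They could also appear in every jar, because all share the same soil and treatment. The proposed counts could therefore look the same whether the inoculant flourished or declined while residents recovered.

The rise alone does not justify adopting the dose. Inoculant growth is the likelier explanation, but regrowth is a credible risk that could leave the pot trial underdosed. The experiment should include uninoculated jars, moistened, incubated and plated identically, and the day-21 dilutions should also be counted for fluorescent colonies on King's B agar. If the increase is in fluorescent colonies absent from the uninoculated soil, the low dose is reasonable for establishing the strain in the pots.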